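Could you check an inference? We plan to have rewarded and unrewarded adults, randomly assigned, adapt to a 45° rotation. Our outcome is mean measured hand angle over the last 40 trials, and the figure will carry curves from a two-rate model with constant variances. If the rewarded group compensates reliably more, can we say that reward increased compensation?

Your model holds something uncertain fixed, which can bias whatever it estimates. In muscle MRI, for instance, an overly high preset diffusivity shrinks the fitted fibre diameters. In your task, planning noise probably swells with the fast learning state, so the fit may well assign too much to execution and too little to planning. A claim about those sources would need residual lag-one autocovariance tracked across trials.

However, the bias can reach a conclusion only through a fitted quantity, and your outcome comes straight from measured angles. No choice of noise model can change it. Compare the groups as planned, keep the curves as illustration, and report that reward increased compensation if the difference holds.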